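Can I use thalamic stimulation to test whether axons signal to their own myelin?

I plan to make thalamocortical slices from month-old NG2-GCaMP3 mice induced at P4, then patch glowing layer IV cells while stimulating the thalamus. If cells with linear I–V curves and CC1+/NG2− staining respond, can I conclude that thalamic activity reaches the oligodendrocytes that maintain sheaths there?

No, that conclusion needs evidence that the responding cell has sheaths. Cells found your way, with exactly that profile, lack myelin basic protein (MBP) in at least one such mouse line, and still do in three-month-old animals. A response would most likely reflect signaling to a differentiating oligodendrocyte. Load biocytin while recording, then immunostain for MBP and see whether the filled processes continue into positive sheaths. Save your myelin claim for cells where they do. Otherwise, write up responses in "putative differentiating oligodendrocytes identified by live fluorescence."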